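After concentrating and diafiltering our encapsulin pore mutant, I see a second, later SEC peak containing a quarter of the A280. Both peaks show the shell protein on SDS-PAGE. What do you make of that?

My best bet is that some shells have come apart into subunits or small oligomers. Encapsulin pores lie where subunits meet, so mutations there can weaken assembly enough for a buffer change, pumping or foaming to break it. Released cargo or flavin can add absorbance, so the peak may overstate the shell lost.

Run the starting material, if you kept some, and both peaks on native PAGE, then reinject each peak after a night in the original buffer.

- If the small species appears only after processing, it is disassembly. Hold some intact shells in the diafiltration buffer without pumping. If they dissociate, restore the original pH and salt. Otherwise, lower the crossflow, avoid air and concentrate less.
- If it was already present, or the shell peak regenerates it, the mutant assembles marginally. Screen pH 7 to 8 and 150 to 500 mM NaCl, with wild type alongside.
- If the late peak's band runs slightly smaller on SDS-PAGE, suspect clipping, and work cold with protease inhibitors.

Check the elution positions too. If the first peak is in the void and the later one matches wild-type shells, you have aggregation instead, which DLS or negative-stain EM would confirm.

If the intact shell peak stays single on reinjection, pool it and carry on. If no buffer holds it together, try a milder substitution.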